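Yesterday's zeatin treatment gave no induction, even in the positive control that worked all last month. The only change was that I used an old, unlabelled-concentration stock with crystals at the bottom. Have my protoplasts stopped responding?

Probably not. The stock is by far the likeliest culprit, since you don't know its concentration and the crystals suggest that some of the zeatin has come out of solution. You may have added far too little, or, if it was very concentrated or made in strong alkali, enough to harm the cells. Discard it, because redissolving it still won't tell you the dose.

Use last month's stock if any remains, or make fresh trans-zeatin at 10 mM, which is 2.19 mg/ml for the free base. Dissolve it in DMSO, or in a little 1 M KOH or NaOH before making up with water. Check that it is completely clear, label it with concentration, solvent and date, and store small aliquots at -20 °C. Look for crystals again after thawing, and make working dilutions on the day.

For the next run, split one batch of protoplasts between vehicle, last month's working dose, and a short series of fresh zeatin, such as 10 nM, 100 nM and 1 µM. Keep the solvent matched and at or below 0.1%, and use your usual incubation time. If you have a trusted BA stock, include it at 1 µM as an independent cytokinin. A response to the fresh zeatin settles the matter, and you can simply repeat yesterday's experiment.

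Meanwhile, look at yesterday's raw readings. If this is a reporter assay, normal basal and internal control signals mean the cells were alive and expressing, which fits a missing dose. Low signals only in treated wells suggest toxicity from the stock, while low signals everywhere point to a poor preparation, transfection or detection reagent.

I would only suspect the protoplasts if fresh cytokinin also fails. In that case, check that they are round and at least about 80% viable with fluorescein diacetate, then prepare a new batch from young, unstressed material with fresh solutions. If BA works but fresh zeatin doesn't, replace the zeatin powder.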